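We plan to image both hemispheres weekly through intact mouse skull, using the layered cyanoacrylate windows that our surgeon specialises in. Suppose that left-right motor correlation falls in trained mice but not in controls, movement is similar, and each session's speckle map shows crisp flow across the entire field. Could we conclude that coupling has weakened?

You will be looking through a material that hardens on its own schedule. Such layers can lock in flaws before anyone can remove them, and on a skull, each blind patch spoils the correlation with its mirror site. That could mimic weaker coupling, and is why UV-cured NOA61, which can be corrected before curing, is often preferable.

But this explanation needs obscured pixels. They would look black in a speckle flow map, and yours would show flow everywhere, at every session. Results with cyanoacrylate vary between labs, with experienced groups reporting months of use, and reading those maps is the check you need. Keep your windows, run your usual statistics, and report the fall as weaker functional coupling.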